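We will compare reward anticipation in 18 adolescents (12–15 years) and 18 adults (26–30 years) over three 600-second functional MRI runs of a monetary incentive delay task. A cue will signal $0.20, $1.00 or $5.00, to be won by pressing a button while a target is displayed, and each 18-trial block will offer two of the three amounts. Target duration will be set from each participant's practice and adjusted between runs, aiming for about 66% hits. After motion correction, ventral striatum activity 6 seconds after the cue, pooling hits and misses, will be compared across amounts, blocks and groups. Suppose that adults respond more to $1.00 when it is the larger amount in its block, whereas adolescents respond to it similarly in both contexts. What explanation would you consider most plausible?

From the participant's position, $1.00 is the best available prize in a block containing $0.20 and the lesser prize in a block containing $5.00. Within a few trials the pair is apparent, and a valuation system that adapts to context should respond more in the first case. The adult pattern fits this well.

An adolescent lying in the scanner for half an hour might instead become restless or disengaged, flattening any contrast. However, the task demands frequent responses for real money, and difficulty is readjusted between runs. Motion and fatigue should weaken responses to amount generally, so they would explain the result only if adolescents also distinguished $0.20 from $5.00 poorly. Selective loss of the context effect is much harder to produce that way.

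Each cue is also followed by a target and an outcome, so pooling hits and misses could mix anticipation with success, particularly as 66% overall does not guarantee 66% in every condition. Yet the haemodynamic response takes roughly five to six seconds to peak. The chosen sample is near the peak for the cue, while feedback arriving several seconds later has only begun to contribute. Plausible differences in hit rate, multiplied by that small contribution, are unlikely to account for the pattern.

The most plausible explanation is therefore a developmental difference in relative valuation: the adult ventral striatum scales anticipation to the rewards currently available, whereas the adolescent response follows absolute amount more closely or adapts more slowly. This reading should rest on a direct group-by-context interaction for $1.00, with preserved sensitivity to amount in adolescents. Comparing early and late trials within blocks would help separate slower adaptation from weaker adaptation. Maturing prefrontal input to the striatum is a reasonable mechanism, although these measurements would not establish it.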